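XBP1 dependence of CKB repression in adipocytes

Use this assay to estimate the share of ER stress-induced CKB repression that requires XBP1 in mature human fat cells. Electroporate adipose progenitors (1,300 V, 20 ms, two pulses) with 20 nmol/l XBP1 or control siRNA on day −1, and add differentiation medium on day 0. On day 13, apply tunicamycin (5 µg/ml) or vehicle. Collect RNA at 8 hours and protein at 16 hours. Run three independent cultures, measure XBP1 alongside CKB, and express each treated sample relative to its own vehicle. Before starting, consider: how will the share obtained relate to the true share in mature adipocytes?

The share obtained may differ from the true share in either direction, because the knockdown precedes differentiation. XBP1 supports adipogenesis in culture, so depleted progenitors may be less mature than controls on day 13. Normalising to each vehicle corrects for different starting CKB levels, but not for immature cells responding differently to tunicamycin. Weaker repression could therefore be wrongly credited to XBP1. Conversely, silencing may fade over two weeks, understating its role. Measuring XBP1 would reveal that recovery, but not altered maturation. Instead, deliver the siRNA to differentiated cells around day 10, confirm knockdown on day 13, and check that lipid accumulation, PLIN1 and ADIPOQ match controls before calculating the share.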